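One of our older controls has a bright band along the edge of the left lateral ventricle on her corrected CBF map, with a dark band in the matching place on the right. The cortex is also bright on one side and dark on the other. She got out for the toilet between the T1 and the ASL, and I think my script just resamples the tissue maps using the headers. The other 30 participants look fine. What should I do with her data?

Her data are very likely fine, and just need registering. Opposite bright and dark bands are the classic sign of tissue maps shifted sideways relative to the ASL. Her head was in a different position when she got back in, and resampling from the headers can't account for that.

Run a rigid, six parameter registration between her M0 (or mean control image) and her T1, using SPM Coregister or FSL's epi_reg. Apply the transform in the ASL direction to the original high-resolution tissue maps, averaging them down into the ASL voxels, then repeat the correction and regional extraction. If the registration struggles, align the images roughly by hand first, or register the perfusion image to the gray matter map.

Overlay the tissue outlines on the M0 before and after. You should see the ventricles come into line and the bands disappear. If they remain, check for movement between the M0 and the ASL series, and look at the uncorrected CBF. Asymmetry there could reflect uneven labeling or delayed arrival, and deserves review. I would only exclude her if there is an artifact you can't correct.

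Add the registration step for the other 30 as well. People shift a millimeter or two without leaving the scanner, which can bias corrected values without producing obvious bands.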